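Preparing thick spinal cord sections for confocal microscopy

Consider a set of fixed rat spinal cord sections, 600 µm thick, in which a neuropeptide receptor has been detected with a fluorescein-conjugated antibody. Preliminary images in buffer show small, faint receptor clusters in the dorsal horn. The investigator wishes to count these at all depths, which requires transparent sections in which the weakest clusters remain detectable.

Weak xanthene labels call for a medium low in iohexol. Fluorescein, rhodamine and Alexa Fluor 488 all lose brightness as iohexol concentration rises, and other iodinated contrast agents also reduce signal. Conventional RIMS (80-88% w/v iohexol) is therefore better reserved for strong staining. OPTIClear substitutes other solutes for much of the iohexol, attaining a refractive index of 1.47-1.48 with a smaller, though still real, loss.

The aqueous formulation is 20% N-methylglucamine, 25% 2,2'-thiodiethanol and 32% iohexol (each w/v), adjusted to pH 7-8 with HCl. Washed sections are gently agitated at 37 °C in at least three times their volume, usually for six hours. They are mounted in the same solution, imaged without delay and stored in PBS.

Because the benefit for small clusters is extrapolated, it should be verified on surplus sections. Retention is the ratio of background-subtracted signal in medium to that in buffer, measured on the same superficial clusters under identical settings. The brightest medium giving adequate depth is then applied to all sections for equal times.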